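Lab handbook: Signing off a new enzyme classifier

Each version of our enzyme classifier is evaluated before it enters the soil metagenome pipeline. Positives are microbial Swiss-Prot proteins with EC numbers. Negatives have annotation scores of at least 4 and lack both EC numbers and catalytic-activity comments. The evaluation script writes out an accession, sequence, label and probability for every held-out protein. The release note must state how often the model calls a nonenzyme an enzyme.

Grade the negatives before quoting that figure. Even a heavily annotated entry may record catalysis only outside the two fields we filter on, so the script can penalize correct answers.

1. Collect evidence for every negative from the newest release: names, families, EC numbers, reactions, catalytic Gene Ontology (GO) terms, qualifiers and cautions. Include unflagged proteins, because checking only the disputed calls biases the result in the model's favor. Trace obsolete entries through exact sequence matches to archived records where possible, so they are not silently lost.

2. Apply rules in a fixed order with the probabilities hidden, so that the model cannot influence its own answer key. Screen first for inhibitors, pseudoenzymes and noncatalytic subunits, since their names often contain an enzyme's name.

3. Give each protein one grade. "Enzyme" needs an explicit EC, reaction or catalytic GO annotation. "Likely enzyme" covers name, family or tentative evidence. "Nonenzyme" needs a recognized noncatalytic role and no sign of catalysis. "Uncertain" takes sparse or contradictory records. The nonenzyme requirement matters most, because silence about catalysis proves nothing. Read a sample of each grade to catch faulty rules.

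4. List the count, mean probability and fraction flagged for each held-out grade. An excess of calls in the two enzyme grades suggests labeling errors, while calls on supported nonenzymes probably reflect model errors. Confidence alone cannot separate them.

5. Put three rates in the release note. Call the overall one "positive calls among proteins lacking enzyme annotation." Follow it with the rate for supported nonenzymes and the rate for nonenzymes plus uncertain proteins, because the well-understood cases may be easier.

State that the grades rest on annotations without assays. Family and GO assignments often come from homology and may repeat our model's mistakes. If the audit is unfinished, note that the overall rate may overstate the error on true nonenzymes.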